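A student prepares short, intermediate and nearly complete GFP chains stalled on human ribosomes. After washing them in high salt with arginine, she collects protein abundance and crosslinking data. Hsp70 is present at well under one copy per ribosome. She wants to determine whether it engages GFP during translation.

Question 1. Why might her number overstate chain binding despite the washing?

Answer. Washing can pull away the 40S, exposing ribosomal proteins that Hsp70 may treat as substrates.

Question 2. What should she examine?

Answer. She should calculate the 40S-to-60S protein ratio, compare Hsp70 per 60S across lengths, and identify its crosslink partners, searching ribosomal proteins too.

Question 3. What if occupancy never changes and Hsp70 links only to the subunit interface?

Answer. Provided GFP crosslinks elsewhere, she should report probable ribosomal background. Whether Hsp70 engages GFP in cells requires milder isolation or in-cell measurements.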